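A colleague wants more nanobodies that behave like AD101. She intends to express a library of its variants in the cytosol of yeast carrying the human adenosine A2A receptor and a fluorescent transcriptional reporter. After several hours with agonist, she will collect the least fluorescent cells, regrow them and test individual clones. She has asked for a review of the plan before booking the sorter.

The dim gate is correct. The question worth asking of any such screen is whether the desired binders might increase output. That happens with a point-mutant angiotensin receptor, AGTR1, in yeast that secrete their own agonist, where cytosolic active-state nanobodies strengthen the response despite binding the G protein pocket. For that receptor, or a diverse library with no reference binder, taking only dim cells can throw away the hits.

Here, however, the receptor is A2A and the goal is to match AD101, which abolishes its agonist response. The desired phenotype is already known, and whatever explains the angiotensin result does not alter it.

She should use AD101 and an irrelevant nanobody as ordinary gating controls, stimulate the library and collect cells near the AD101 population. Recovered clones need checking for loss of receptor or reporter, since either also makes a cell dark. She should then confirm that hits leave an unrelated receptor alone and increase A2A's agonist affinity. She can book the sorter and collect the dim cells as planned.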